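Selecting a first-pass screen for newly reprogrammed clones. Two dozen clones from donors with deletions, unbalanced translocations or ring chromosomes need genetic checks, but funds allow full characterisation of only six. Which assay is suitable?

Use a genome-wide SNP array. It confirms the donor's deletion or unbalanced translocation, detects acquired copy-number changes and checks identity in one assay. It also reveals a particular problem with ring chromosomes: clones can lose the ring and duplicate the normal homologue. The resulting isodisomy looks normal by karyotyping, conventional array CGH or shallow sequencing analysed only for copy number.

A low-cost genotyping array, such as Illumina's Global Screening Array run through a core facility, is usually sufficient. Check probe coverage over each known lesion, and request both log R ratio and B-allele frequency plots. Collect DNA at around passage 5 to 8, typically submitting 200 to 500 ng at 50 ng/µl, and freeze vials at the same time. Include donor DNA where possible to distinguish inherited variants from new ones. Expect to detect changes of a few hundred kilobases, and large mosaic changes down to roughly 10 to 20%.

The array cannot see balanced rearrangements or the ring structure itself, so a ring with no detectable deletion needs metaphase spreads from the outset. Otherwise, choose six clones with the expected lesion and no concerning additions, and include G-banding in their full characterisation, counting 30 to 50 metaphases for rings. Keep any self-corrected clones frozen as potential isogenic controls, bearing in mind imprinting effects on chromosomes 6, 7, 11, 14, 15 and 20.

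If 24 arrays are too expensive, first run copy-number qPCR or ddPCR within each donor's imbalance, then array the best eight to ten clones. Include spare ring clones, since PCR will miss new losses elsewhere on the ring. Targeted PCR is the better test for deletions below array resolution. Recheck each ring clone by array as well as banding, at banking and at the passage used for major experiments. A ring that passes early can later disappear, or lose large segments while every metaphase still shows a ring.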